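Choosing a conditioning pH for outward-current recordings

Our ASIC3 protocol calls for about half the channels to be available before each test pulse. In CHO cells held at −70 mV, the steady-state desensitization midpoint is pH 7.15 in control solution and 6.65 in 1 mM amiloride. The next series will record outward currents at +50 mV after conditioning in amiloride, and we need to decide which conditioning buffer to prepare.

Most people would prepare pH 6.65, but that would probably desensitize nearly every channel. Positive voltage weakens amiloride's pore block and removes most of its midpoint shift.

1. Prepare buffers 0.05–0.1 units apart around pH 7.1, because the remaining shift should be only about 0.1. Include some down past 6.65 in case it persists.
2. Record concurrent control and drug curves at both voltages, matching pipette solution and calcium. The shift varies between batches and shrinks as calcium rises.
3. From pH 8, condition for 20 seconds and test at pH 6. Add amiloride only during conditioning to limit block of the test current. Try longer conditioning too, since the drug slows equilibration.
4. Fit normalized current to 1/[1 + 10^(n(pH50 − pH))], leaving n free because amiloride flattens the curve.
5. Use the drug midpoint measured at +50 mV as your conditioning pH.

Slowed current decay at +50 mV does not justify keeping the old value, because that effect survives depolarization. Nor does loss of the shift in extracellular mutants, whose gating may itself be disrupted.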